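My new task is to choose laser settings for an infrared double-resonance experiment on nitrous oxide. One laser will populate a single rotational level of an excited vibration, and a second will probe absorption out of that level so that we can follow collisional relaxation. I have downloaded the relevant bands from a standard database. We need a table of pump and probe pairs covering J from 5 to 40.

Building this table means joining each pump's upper state to a probe's lower state, so everything hangs on the pump's P/Q/R letter. Were it wrong, the pump would still absorb perfectly well, but I would be probing the wrong rotational level. Such errors can affect a large share of otherwise correct entries. They are known from one isotopologue of another molecule, so I need to count them here before assuming anything.

I will fetch the list from which the database took these bands and recognise each pump line by three things: an identical lower assignment, a wavenumber within 0.005 cm⁻¹, and an intensity within twofold under the same conventions. Upper labels play no part until I have unique, stable pairs.

Any disputed label gets an energy test. I add the lower energy to the wavenumber and see which allowed upper level in a trusted table fits, trying J″ − 1, J″ and J″ + 1. Near J = 20 these lie about 17 cm⁻¹ apart, so the choice should be clear. Having excluded a parsing mistake, I will amend branch and parity, save the originals, and build the table from the amended labels.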